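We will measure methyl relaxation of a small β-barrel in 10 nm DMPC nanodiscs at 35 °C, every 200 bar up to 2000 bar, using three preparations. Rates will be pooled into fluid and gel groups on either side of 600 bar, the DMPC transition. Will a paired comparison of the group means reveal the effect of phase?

Review: Your grouping uses a cutoff established in one material to classify another. A transferred cutoff reproduces its original setting, whether or not that still applies. Behavioural researchers meet this when they expect normal marble burying from mouse mothers with pups, who hardly bury at all.

Your cutoff describes protein-free lipid. It would put mostly fluid samples at 800 and 1000 bar into the gel group, diluting any phase effect however many preparations you used.

One embedded barrel shifts gelation upward by about 600–650 bar, equivalent to roughly 10 °C, so expect a midpoint near 1250 bar. Locate it from acyl-chain intensities in loaded discs, sampled every 100 bar. Label the upper group "outer lipids gelled", since simulations suggest that the nearest two shells remain disordered. Regroup around the measured transition, and allow for the smooth effect of pressure before testing for a difference.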